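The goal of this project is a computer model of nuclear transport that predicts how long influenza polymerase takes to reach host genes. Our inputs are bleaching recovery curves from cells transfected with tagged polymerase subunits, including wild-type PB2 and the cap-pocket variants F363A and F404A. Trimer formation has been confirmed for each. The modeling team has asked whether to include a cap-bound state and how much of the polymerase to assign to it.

**Eligibility.** We will not convert mutant speed differences directly into cap occupancy. F363A diffuses about fourfold faster, which would naively put three quarters of wild-type polymerase on caps. However, its trimers also lose most RNA polymerase II (Pol II) association, so that assignment could distort every predicted search time.

A mutant will inform the cap term only after meeting two criteria. Replicate PB1 purifications must show wild-type amounts of endogenous serine-5-phosphorylated Pol II per complex. Direct binding and transcription assays must also confirm lost cap function in our construct. F404A normally retains Pol II and wild-type mobility, but evidence for its cap-dependent defect conflicts, so it cannot yet justify dropping the term.

**Estimation.** We will normalize background-corrected curves to a reference region and their prebleach mean. Each cell's apparent diffusion coefficient will be 0.22w²/t½, using spot radius w and half-recovery time t½.

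**Decision.** If an eligible mutant moves normally, cap binding will be modeled as a minor contributor, allowing for a small undetected active pool. Faster movement will prompt confirmation with an independent mutant. If none qualifies, occupancy will be reported as undetermined.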